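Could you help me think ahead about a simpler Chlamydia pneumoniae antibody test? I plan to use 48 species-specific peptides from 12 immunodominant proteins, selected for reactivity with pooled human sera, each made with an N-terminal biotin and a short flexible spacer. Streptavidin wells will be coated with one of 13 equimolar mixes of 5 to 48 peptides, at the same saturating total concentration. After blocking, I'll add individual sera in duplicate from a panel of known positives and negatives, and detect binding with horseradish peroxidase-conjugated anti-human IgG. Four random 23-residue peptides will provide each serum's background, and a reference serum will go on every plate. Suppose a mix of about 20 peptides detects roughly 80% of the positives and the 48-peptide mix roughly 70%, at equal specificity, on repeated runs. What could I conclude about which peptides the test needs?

I picture an antibody arriving in the well in search of one peptide. The streptavidin sites are full either way, but its target occupies 5% of them in the 20-peptide mix and only about 2% in the 48-peptide mix. During incubation, it has 2.4 times fewer places to bind. Once one arm attaches, the other is also less likely to find a matching peptide within reach.

Then come the washes and the conjugate incubation, with no free antibody left to replace any that departs. An IgG held by both arms tends to stay, while one held weakly by a single arm may leave within seconds to minutes. A serum recognizing only a few peptides can therefore fall below the cutoff even though all its targets are present. Only one positive in ten needs to be lost this way, which is quite plausible with such dilution.

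Could the extra peptides instead attract nonspecific IgG and force a higher cutoff? Random peptides would not correct for sequence-specific stickiness, but total peptide is constant, and I would see this as higher signals in the negatives. I consider it the less likely explanation.

I would conclude that the smaller mix is the better formulation, probably because its useful peptides are denser. I could not conclude that those 20 are all needed or that the other 28 are useless, since some may detect sera the smaller mix misses. I would test peptides individually, especially on missed sera, and dilute the 20-peptide mix with 28 parts inert biotinylated peptide to 20 parts mix. A fall to about 70% or below would support dilution and favour splitting complementary peptides between wells.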